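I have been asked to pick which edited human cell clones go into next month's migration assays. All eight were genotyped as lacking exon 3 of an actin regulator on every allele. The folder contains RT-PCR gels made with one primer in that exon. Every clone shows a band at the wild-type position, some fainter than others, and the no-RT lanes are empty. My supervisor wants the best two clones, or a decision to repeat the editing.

Most people would pick the faintest clones or edit again, but all eight could already be nulls. A transcribed retrocopy, a spliced message reinserted elsewhere in the genome, can keep both primer sites and give this band while leaving no-RT lanes empty. I will first search genome assemblies with the mRNA sequence for intronless matches. Then I will digest the products with an enzyme that cuts only the parent, alongside wild-type and pure parental controls, and sequence several cloned products. Cell clones yielding only retrocopy sequence remain candidates, however bright their bands.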